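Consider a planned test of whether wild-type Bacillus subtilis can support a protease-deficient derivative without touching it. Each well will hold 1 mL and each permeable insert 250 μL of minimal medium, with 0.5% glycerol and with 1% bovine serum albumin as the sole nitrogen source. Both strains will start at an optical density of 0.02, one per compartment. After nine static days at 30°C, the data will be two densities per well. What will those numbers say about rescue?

Begin with what a final density depends on. Growth requires nitrogen, and this medium offers it only through the producers' proteases. The membrane separates cells but passes dissolved nutrients, so both compartments depend on one supply.

The relevant population is therefore everything in the connected liquid. Cell number is density d times volume V, so for non-producers N and producers P, the starting non-producer share is

f = dN × VN / (dN × VN + dP × VP).

Equal densities cancel. Producers in the insert give f = 1/1.25, or 80%, while producers in the well give f = 0.25/1.25, or 20%. Matching optical densities thus leaves two very different experiments. At 80%, expect neither strain to grow measurably in nine days. At 20%, expect both to grow well. This makes placement the main decision, and the wild type belongs in the well.

The likely explanation is that producers bear the whole cost of the enzyme while non-producers drain its products. Non-producers might instead use up carried-over nutrients and merely postpone the start. Whether the stall is permanent remains unsettled.

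A day-nine density also cannot separate slow growth from low final yield. Results differ between labs, with some mixtures of other microbes catching up or outyielding pure producers, so any claim about yield needs a check in this system. Rearranging gives

dN = dP × (VP/VN) × f/(1 − f).

1. Keep producers in the well at 0.02. For shares of 0, 20, 50 and 80%, fill inserts with cell-free medium or non-producers at 0.02, 0.08 and 0.32.
2. Replicate the series at high and low albumin, adding controls on 0.5% glutamic acid with glycerol.
3. Follow each culture to its plateau, keeping flat ones well past the producer-only plateau. This reveals whether yield suffers, though not why.

If the controls fail, look for antagonism or a setup fault. Otherwise, keep the ratio if mixtures keep pace, extend the endpoint if they catch up, and raise the producer share if they stay low.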